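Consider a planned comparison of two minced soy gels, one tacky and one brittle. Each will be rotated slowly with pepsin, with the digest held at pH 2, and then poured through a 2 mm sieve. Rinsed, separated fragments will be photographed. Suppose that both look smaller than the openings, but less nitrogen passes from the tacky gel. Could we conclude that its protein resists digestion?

Unequal buffering might ordinarily suppress pepsin in one digest, but holding the pH constant removes that concern.

The weakness is that the specimen is taken apart before its size is recorded. Where small units cohere, passage through an opening depends on the size of the group, and separating them destroys that information. Rinsing could do this to the tacky soy gel, making physical retention look like chemical resistance.

The conclusion therefore does not follow. Sticky pH 3 whey mince can be partly retained after gentle tumbling, probably as clumps, while equally fine pH 5 mince passes completely. For soy this is only a suspicion, and undisturbed digesta should be imaged to test it. Pour a parallel tube into a dish, photograph it undiluted, and measure clumps as single objects. Photograph the sieve residue before rinsing too, and then disperse it. Residue that separates into pieces below 2 mm would point to clumping. Assess proteolysis separately, by measuring free amino groups.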